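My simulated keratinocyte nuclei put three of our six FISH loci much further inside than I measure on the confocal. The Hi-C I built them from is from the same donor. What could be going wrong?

My first suspect is nuclear shape. Cultured keratinocytes often have flattened nuclei, while many models default to a sphere. A locus near the upper or lower envelope can then be peripheral in your images but interior in the model. Rebuild with your measured ellipsoid if they differ, remembering to halve full lengths for semiaxes.

Next comes a mismatch in measurement. Distance to the nearest edge, normalised radius and projected position are not interchangeable. Apply one metric to both datasets, include both alleles and compare distributions. Check axial scaling and the DAPI boundary too, since a tight mask makes spots look peripheral. A lamin stain will settle that.

Third, Hi-C constrains radial position only indirectly, so lamina tethered loci can drift inward, especially in poorly covered bins. Much of that constraint comes from the many rare interchromosomal contacts, so discarding those below about 1% can misplace loci. Cell state also matters, even within one donor, because calcium, confluence and passage affect differentiation, which can reposition loci.

The quickest way to separate these is to rescore all six identically, then ask what the three outliers share. Positions near the top or bottom of the nucleus suggest geometry, overlap with lamina associated domains suggests missing tethering, and differentiation genes suggest culture differences.

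If the discrepancy survives and you dropped rare contacts, lower the interchromosomal cutoff in stages, to about 0.2% for 1,000 structures at 200 kb. The best value depends on your map and method, so check whether agreement with FISH improves by more than it varies between runs. If that falls short, add lamin B1 DamID or ChIP restraints from the closest available cell type. Keep your FISH loci out of the fitting so they remain an independent test.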